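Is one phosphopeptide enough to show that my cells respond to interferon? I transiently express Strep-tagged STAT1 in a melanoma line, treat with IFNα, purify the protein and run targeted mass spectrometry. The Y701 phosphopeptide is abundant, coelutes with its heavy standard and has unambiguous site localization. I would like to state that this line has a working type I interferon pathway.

You have identified the site, but you still need to show what caused its phosphorylation. Overexpression alone can put phosphate on Y701, and affinity purification recovers those molecules too. A broken pathway could therefore give the same spectrum.

Prepare untreated and IFNα-treated samples from your line, an IFNAR1-knockout derivative and a known responder. Include empty-vector and untransfected cultures, checking their lysates by blot. Normalize the phosphopeptide to total STAT1, measured with unmodified peptides elsewhere in the protein, and divide the treated value by the untreated value. Receptor signaling should give a clear increase that the knockout lacks.

Don't dismiss a resting peak as interferon released after transfection. If it survives knockout and tracks plasmid dose, excess STAT1 is the likelier cause. Less plasmid may help, though that is unproven. Immunoprecipitating native STAT1 from untransfected cells is the stronger experiment.

This caution rests on a small amount of mouse fibroblast evidence. In other systems the tagged protein follows interferon faithfully, and no one has established why, so let your controls decide.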